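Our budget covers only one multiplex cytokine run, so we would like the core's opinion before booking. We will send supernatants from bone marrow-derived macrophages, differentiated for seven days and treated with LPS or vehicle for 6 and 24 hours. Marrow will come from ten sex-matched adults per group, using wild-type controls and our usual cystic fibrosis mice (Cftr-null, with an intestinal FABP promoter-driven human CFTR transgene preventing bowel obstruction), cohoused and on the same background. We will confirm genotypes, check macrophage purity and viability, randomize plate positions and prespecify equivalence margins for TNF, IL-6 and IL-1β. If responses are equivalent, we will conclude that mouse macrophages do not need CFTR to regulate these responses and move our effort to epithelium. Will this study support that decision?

Equivalent cytokine responses would show that CFTR is dispensable only if the mutant macrophages actually lack it. Do they? The mouse gene is disrupted everywhere, but every cell also carries a functional human CFTR transgene. The FABP promoter is meant to confine expression to intestine, yet transgene promoters can leak depending on insertion site and copy number. Macrophages normally express very little CFTR, so even slight leakage could approach the normal amount. Human CFTR evidently works in mice, since it rescues the bowel. Rescued macrophages would then resemble wild type precisely because CFTR matters. Would genotyping catch that? No, it establishes which DNA is present, and purity and viability checks say nothing about expression either.

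Could noise produce apparent equivalence? With ten mice per group, the 90 percent confidence interval extends about 0.8 standard deviations either side of the difference. More noise widens it and makes equivalence harder to declare, so sensible prespecified margins protect against that mistake. Cohousing, matched backgrounds and randomized positions handle the obvious systematic biases.

Might the stimulation conceal a difference? Sampling at 6 and 24 hours covers early and accumulated TNF and IL-6 well. LPS alone releases little IL-1β from these cells without an inflammasome trigger, so values at the detection floor would be uninformative. That would be visible in the data, however, and would only narrow the claim, whereas transgene rescue would pass unnoticed and undermine all three readouts.

As it stands, the study would not justify leaving macrophages behind. I do not know that the transgene is active in these cells, but I am confident the design cannot exclude it. Before booking, I would run human-specific CFTR RT-qPCR on day-seven macrophages, with and without LPS, using transgenic intestine as the positive control and wild-type cells and reactions without reverse transcriptase as negatives. If the transcript is convincingly absent, book the run. If it is present, spend the run on marrow from transgene-free nulls or a myeloid knockout instead.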